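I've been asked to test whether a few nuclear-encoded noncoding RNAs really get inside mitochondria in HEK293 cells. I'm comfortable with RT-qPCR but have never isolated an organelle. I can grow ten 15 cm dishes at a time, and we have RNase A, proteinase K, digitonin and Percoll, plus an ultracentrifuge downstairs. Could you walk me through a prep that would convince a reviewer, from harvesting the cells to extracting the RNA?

I'd show that the RNAs resist RNase after the outer membrane is opened, but disappear with detergent. Use three independent preps.

Harvest ten dishes, wash in PBS and swell for 10 minutes in ice-cold 10 mM Tris pH 7.5, 10 mM NaCl and 1.5 mM magnesium chloride. Dounce to 80% breakage and immediately add sucrose to 250 mM. Clear twice at 800 g for 5 minutes, then pellet at 10,000 g for 10 minutes. Spin through isotonic 30% Percoll at 95,000 g for 30 minutes and wash the lower band twice.

Split equally into untreated, RNase, digitonin plus RNase, and 1% Triton plus RNase. Titrate digitonin from 0.1 to 0.5 mg per mg protein for 15 minutes on ice, choosing a dose where proteinase K clips TIM23 but spares HSP60. Digest with 50 µg/ml RNase A for 20 minutes at room temperature, then with 100 µg/ml proteinase K. Add TRIzol LS and a spike-in directly to each whole reaction, extract and treat with DNase.

Compare your candidates with MT-CO1 and 12S rRNA, using GAPDH, U6 and a structured cytosolic RNA as negatives. Include no-RT controls and check primers against mitochondrial DNA. Imported RNAs should survive clearly above the negatives. If one survives Triton too, repeat with proteinase K first, stopped with PMSF, to test for protein shielding.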